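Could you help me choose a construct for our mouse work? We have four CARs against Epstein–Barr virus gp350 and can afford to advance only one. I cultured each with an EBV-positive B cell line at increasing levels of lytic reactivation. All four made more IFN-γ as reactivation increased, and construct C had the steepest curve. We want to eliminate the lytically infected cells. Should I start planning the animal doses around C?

Hold off until you know what produced that ranking. Lytic cells release virions carrying gp350, so C might simply respond best to free particles. That needs checking for each construct.

First, leave out the B cells. Expose 50,000 T cells per well to purified virions at 0.5–8 infectious units per cell, and read cytokines after 24 hours. Include zero virus, an irrelevant CAR, non-transduced cells and an anti-CD3/CD28 positive control. Responses limited to gp350 CARs indicate virion recognition.

Second, run qPCR on supernatants from every reactivation level and test virions at matching genome counts. If they reproduce C's coculture response, particles could explain its lead. Don't rerank by subtraction, as the two stimuli may interact.

Third, find when gp350 appears on intact B cells, and measure lysis of that population against control T cells. Add virus-free gp350 transfectants to confirm triggering by cell-bound antigen. Falling viral load won't substitute, because cytokines can lower it without killing.

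Advance the construct with the most convincing specific lysis, even if it makes less IFN-γ.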